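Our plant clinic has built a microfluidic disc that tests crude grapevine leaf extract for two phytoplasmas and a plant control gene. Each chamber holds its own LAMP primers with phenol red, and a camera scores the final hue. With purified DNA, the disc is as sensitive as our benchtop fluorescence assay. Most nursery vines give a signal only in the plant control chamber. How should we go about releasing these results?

Hold the negatives until you have checked them another way. Your camera measures acidification, so a chamber that makes DNA without a sufficient pH drop is scored as empty. Leaf extract can buffer the mix or slow the reaction, and this may affect only the weakest primer set. The plant control and purified DNA cannot vouch for that set in sap.

Start by validating each phytoplasma target in leaf material. Make replicate tenfold dilutions of known positive material in healthy leaf homogenate and process them normally. Record the camera's calls, and run the same extracts in buffered fluorescence LAMP or qPCR. If you can recover the chamber contents, run a gel in a separate room. A ladder from a red chamber shows that the indicator missed real product. Detection only on the benchtop points towards poorer amplification on the disc.

Wherever the disc is less sensitive or still unchecked, confirm negatives on the benchtop. Longer incubation may help, but that is uncertain, so test it with weak positives and blanks. Targets that match the reference in leaf extract can be reported directly.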